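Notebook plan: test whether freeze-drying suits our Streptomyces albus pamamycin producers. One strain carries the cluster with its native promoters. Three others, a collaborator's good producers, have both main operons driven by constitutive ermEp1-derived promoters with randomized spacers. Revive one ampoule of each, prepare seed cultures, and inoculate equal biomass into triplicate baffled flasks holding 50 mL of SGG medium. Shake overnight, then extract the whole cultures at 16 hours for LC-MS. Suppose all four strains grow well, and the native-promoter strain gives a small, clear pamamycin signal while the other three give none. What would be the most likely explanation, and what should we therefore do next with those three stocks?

Your three blanks would share two things, freeze-drying and engineered promoters, and the design has no undried counterparts to separate them. Good growth from equal inocula argues against lingering injury. The signal from the native strain shows that the medium, extraction and LC-MS can deliver pamamycin, and extracting whole cultures rules out product being discarded with the mycelium.

Genetic loss deserves more thought, because pamamycin can burden its producer and strong expression could favor nonproducing mutants. However, you would need nearly complete takeover in three separate stocks that your collaborator found productive. That is possible, but a partial takeover would usually lower the yield without abolishing it.

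The harvest time explains all three more economically. Sixteen hours is very early for a Streptomyces product normally accumulated over days, and the small native signal fits a pathway just starting. It is tempting to expect constitutive promoters to start sooner, which would make the blanks look damning. But constitutive does not mean equally active at every growth stage. These promoters still depend on the host's transcription machinery, and production also needs precursors and a suitable balance between the two operons. Replacing native control could delay the first detectable product while raising the final yield. Being good producers says how much these strains eventually make, so the native strain cannot serve as their clock.

Most likely you sampled before the engineered strains began producing. I am moderately confident of that, and these blanks would not demonstrate damage from freeze-drying. Keep all three stocks and repeat the cultures alongside the native strain, sampling at 24, 48, 72 and 96 hours. Judge them against your collaborator's yields at a matching culture age.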